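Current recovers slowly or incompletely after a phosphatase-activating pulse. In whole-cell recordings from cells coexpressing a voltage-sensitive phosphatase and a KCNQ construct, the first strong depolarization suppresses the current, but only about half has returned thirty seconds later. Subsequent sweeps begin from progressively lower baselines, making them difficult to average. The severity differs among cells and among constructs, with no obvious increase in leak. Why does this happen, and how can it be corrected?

The likeliest cause is that PIP2 resynthesis is not keeping up. The phosphatase converts PI(4,5)P2 to PI(4)P, and restoring it requires PIP 5-kinase and ATP. Recovery often has a time constant near ten seconds, but slows as the cell is dialyzed. Differences in phosphatase expression and channel PIP2 affinity explain much of the variability.

- ATP may be inadequate. Use 3 to 5 mM MgATP in freshly thawed internal solution kept on ice.
- Depletion may be excessive or too frequent. Use the shortest pulse giving clear suppression, typically 0.5 to 1 second at +100 mV, and allow 60 to 120 seconds between sweeps.
- The phosphatase may be active between depleting pulses, especially Ci-VSP. Hold at -80 mV and monitor with brief steps to -20 mV, reduce its DNA, or use Dr-VSP, which needs stronger depolarization.
- The current may be running down independently. Perforated patch with amphotericin B usually helps and is the best general fallback.

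To distinguish these, record for several minutes without the depleting pulse, then give one and follow recovery for three minutes. A falling initial baseline suggests rundown or unintended phosphatase activity, whereas eventual full recovery means the interval was too short.

For averaging, normalize each sweep to its own prepulse current and require about 90% recovery. In existing recordings, compare first sweeps only, because normalization cannot correct for a changing PIP2 level. An occasional mutant slows both suppression and recovery, so before inferring affinity from either rate, check basal current density and its rescue by coexpressed PIP 5-kinase.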